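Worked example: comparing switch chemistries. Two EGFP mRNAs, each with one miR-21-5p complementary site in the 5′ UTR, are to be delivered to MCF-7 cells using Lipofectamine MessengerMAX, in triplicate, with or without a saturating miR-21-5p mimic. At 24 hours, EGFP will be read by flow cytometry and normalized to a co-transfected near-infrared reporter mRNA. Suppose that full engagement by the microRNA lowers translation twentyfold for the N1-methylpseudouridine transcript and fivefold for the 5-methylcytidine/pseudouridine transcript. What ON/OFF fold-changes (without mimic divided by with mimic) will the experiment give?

A complementary site lets Argonaute loaded with miR-21-5p silence the transcript, whether the microRNA comes from a mimic or from the cell. The measured ratio therefore reaches the full repression factor only if the switch is unengaged without mimic.

Could the cell line itself shape the comparison? Here it does, because miR-21-5p is among the most abundant microRNAs in MCF-7 cells. Both transcripts will be largely OFF before any mimic is added. Using EGFP is no comparable concern, since both encode the same protein.

As a rough illustration, suppose endogenous miR-21 fully engages 95% of transcripts. The N1-methylpseudouridine switch then gives 0.05 + 0.95/20, or about 0.10 of its unrepressed output, falling to 0.05 with mimic. The other gives 0.24, falling to 0.20. The ratios are about 2 and 1.2, and both approach 1 as engagement becomes complete.

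Expect fold-changes of roughly 1 to 2, far short of 20 and 5. To recover the true ranges, use a miR-21 inhibitor for the ON state, or choose cells with little miR-21.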